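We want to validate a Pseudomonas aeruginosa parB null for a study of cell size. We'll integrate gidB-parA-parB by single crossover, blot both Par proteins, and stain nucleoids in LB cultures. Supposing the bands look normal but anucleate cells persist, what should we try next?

You would be relying on a component's presence to show that it had been put right. Undemanding checks often pass while harder tasks fail. Thawed stem cells can look fully viable after a day, then stall and die, probably from slowly emerging cooling injury.

Your bands could be equally reassuring, and lead you to discard a sound mutant as carrying a second mutation. A parB integrant can retain both segregation and motility defects with apparently normal ParA and ParB. Nobody knows why, and the evidence comes from one background.

Restore the native locus next, so include sacB now. Select the second crossover, and verify loss of vector, duplication and null allele by PCR and sequencing. Count at least 5,000 revertant cells against matched wild-type, mutant and integrant cultures. Hunt for secondary mutations if that verified revertant remains defective.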